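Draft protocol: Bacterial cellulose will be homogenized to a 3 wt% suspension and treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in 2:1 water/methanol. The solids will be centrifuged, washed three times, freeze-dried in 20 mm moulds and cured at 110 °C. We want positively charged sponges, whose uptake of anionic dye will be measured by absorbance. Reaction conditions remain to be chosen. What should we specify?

Comments: The draft washes the material before the step that fixes its coating. In any such sequence, only what has already become attached or insoluble reaches the fixing step. The rest leaves with the liquid.

Here, the silane must survive three washes without help from the oven. The customary choice, pH 4, can leave essentially none on cellulose nanofibrils handled this way, probably because it condenses too slowly. I suspect the same for bacterial cellulose. You could end up rejecting cationic sponges as poor adsorbents without ever having made one.

On nanofibrils, a day near pH 8 gives a wash-resistant positive charge, at the cost of some aggregates. Start there, and check that it carries over:

1. Per gram of dry cellulose, stir 33 g of suspension with 133 mL methanol for 30 minutes.
2. Separately, add 83 mL of 42 wt% methanolic silane to 333 mL water, adjust to pH 8 and stir for two hours.
3. Combine, recheck the pH and stir for 24 hours unheated, then wash, dry and cure as drafted.
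4. Wash a portion with ethanol. Before testing dye uptake, require a positive zeta potential and stronger infrared bands near 2850 and 1467 cm⁻¹ than in untreated cellulose.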